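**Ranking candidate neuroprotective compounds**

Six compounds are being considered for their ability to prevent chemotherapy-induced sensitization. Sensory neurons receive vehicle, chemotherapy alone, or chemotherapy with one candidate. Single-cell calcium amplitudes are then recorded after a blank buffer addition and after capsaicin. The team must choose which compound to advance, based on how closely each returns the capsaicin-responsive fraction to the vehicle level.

Bound every well's response threshold at a common noise limit before ranking anything. The reason follows from what the blank contains.

Let noise have mean μ and variance σ². Suppose a fraction p of neurons also responds to liquid movement with amplitude A, independently of noise. Blank amplitudes then have mean μ + pA and variance σ² + p(1 − p)A², giving the conventional threshold

`T = μ + pA + 3√[σ² + p(1 − p)A²]`.

At p = 0, T tracks noise. At p = 0.1, with little noise, T is already about A. Sensitized wells therefore lose responders from their count, and an ineffective compound can appear protective.

The bound must not grow with p. Fix it as C, above pooled vehicle blank noise and below clear responses, and score capsaicin against min(T, C), calculating T as each well's blank mean + 3 SD. Estimate p separately as the fraction of blank amplitudes above C, and consider both fractions when ranking.

This argument assumes separable signal and noise and does not prove optimality. Check that the ranking survives changes in C, and verify capsaicin specificity with an antagonist.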